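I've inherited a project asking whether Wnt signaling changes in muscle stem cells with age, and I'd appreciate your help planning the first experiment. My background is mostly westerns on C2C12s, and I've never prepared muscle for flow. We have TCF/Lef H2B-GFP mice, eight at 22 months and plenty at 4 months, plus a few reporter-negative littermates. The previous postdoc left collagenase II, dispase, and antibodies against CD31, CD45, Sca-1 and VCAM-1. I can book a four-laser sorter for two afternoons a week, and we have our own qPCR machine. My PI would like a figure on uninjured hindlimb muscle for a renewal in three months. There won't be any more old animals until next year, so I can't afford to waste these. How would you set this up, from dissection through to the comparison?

Practice on young mice until yields are consistent, then run two old and two young, sex-matched, on each of four afternoons.

Mince hindlimb muscles and digest at 37°C in collagenase II (750 U/mL, 60 to 90 minutes). Wash, then digest in collagenase (100 U/mL) plus dispase (1 U/mL) for 30 minutes. Pass through a 20-gauge needle, filter at 40 µm and stain.

Sort live CD31− CD45− Sca-1− VCAM-1+ singlets into lysis buffer, setting gates with reporter-negative and VCAM-1 fluorescence-minus-one controls. During practice, confirm purity by Pax7 staining and GFP induction with 3 µM CHIR99021 overnight.

Compare GFP frequency and median intensity per mouse, accounting for sort day. Add Axin2 qPCR, since H2B-GFP lingers in quiescent cells and autofluorescence rises with age. Fix one tibialis anterior per mouse as your Pax7/GFP imaging backup.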